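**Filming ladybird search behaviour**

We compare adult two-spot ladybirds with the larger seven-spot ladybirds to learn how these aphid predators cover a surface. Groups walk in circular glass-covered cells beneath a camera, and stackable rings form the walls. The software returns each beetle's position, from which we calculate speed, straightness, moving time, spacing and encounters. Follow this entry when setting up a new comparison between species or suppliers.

1. **Start with generous headroom for the larger species.** Never remove rings just to get cleaner tracks. A cover can permit walking while distorting it more in bigger animals, so identical cells do not guarantee a fair comparison. This caution rests on limited fruit fly evidence, and the 3 mm used for flies does not transfer to ladybirds.

2. **Pilot both species at two heights.** Use several independent groups for each combination. With only one height, you cannot separate a species difference from a response to the cover.

3. **Match beetle numbers and use even visible light.** Encounters add turns, and illumination can change both walking and interactions.

4. **Fill each cell with one species, sex and treatment.** Average over its beetles and enter one value per video. Swapped identities then matter little, so you can afford the headroom. Confirm this by correcting a few videos manually. Mixed cells and individual-level questions still need correction.

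5. **Score the rim and interior separately.** Draw the boundary where the peak in occupancy next to the wall ends. An effect in the interior can disappear in a whole-cell average.

6. **Measure sensitivity to height.** For every metric in each species, take d = (mean in the shallower cell − mean in the deeper cell) / the larger of the two standard deviations. Regress seven-spot d on two-spot d, fitting locomotor and social metrics separately. A slope far from one warns that the cover affects them unequally.

7. **Read the individual d values as well.** Equal distortion also gives a slope near one. Attend especially to straightness and interior movement, treating magnitudes near 0.2 as small and near 0.8 as large.

8. **Reject the shallower cell if either species shifts appreciably.** Test the deeper one against another height before trusting it, and check parallax, which can grow with depth. Record the chosen height with your results.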